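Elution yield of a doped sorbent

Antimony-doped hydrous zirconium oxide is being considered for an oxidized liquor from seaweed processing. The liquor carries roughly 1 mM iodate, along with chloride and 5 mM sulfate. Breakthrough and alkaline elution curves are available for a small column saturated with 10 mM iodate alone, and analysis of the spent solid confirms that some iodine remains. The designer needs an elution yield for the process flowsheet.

The remaining iodine is real, but it reflects the loading solution. Concentrated iodate alone leaves roughly a tenth to a fifth resistant to alkali. At lower concentration with sulfate present, uptake falls severalfold and elution is usually almost complete. Assuming a constant percentage is thus pessimistic, and assuming a constant residue per gram can wrongly predict almost no yield. Sulfate may block irreversible binding, though dilution could also contribute. Loading at each concentration with and without sulfate would distinguish the two.

Determine the yield on unused sorbent fed the liquor at process pH. Any synthetic substitute must include the sulfate, because chloride competes too weakly. Continue past any overshoot until outlet iodate steadies at the inlet value, and take the amount bound as total iodate in minus total iodate out. Check for iodide too, since antimony(III) reduces a little iodate.

After a short rinse, elute to exhaustion with 0.1 M NaOH and divide eluted by bound. Rinse, recondition with 0.1 M HCl to matching inlet and outlet pH, and repeat. List first-cycle and later yields separately on the flowsheet.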